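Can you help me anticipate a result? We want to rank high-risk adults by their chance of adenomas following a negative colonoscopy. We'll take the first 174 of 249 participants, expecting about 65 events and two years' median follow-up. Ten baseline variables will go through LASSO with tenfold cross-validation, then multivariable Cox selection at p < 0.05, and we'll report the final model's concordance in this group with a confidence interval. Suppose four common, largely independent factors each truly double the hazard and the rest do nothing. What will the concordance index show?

I'll start with what concordance responds to, which is how often the person with the earlier event has the higher score among comparable pairs. Each doubling adds 0.69 to the log hazard. Four independent binary factors with prevalences of 30 to 50% give a risk score with a standard deviation of about 0.65 to 0.7, which corresponds to a true concordance of roughly 0.67. It stays modest because many people have similar risk and event times are noisy.

Fitted noise could add to that signal, since the same people build and score the model, and cross-validating the LASSO penalty doesn't remove this optimism. If all ten variables were useless, I'd expect an empty model or one or two chance survivors, giving roughly 0.50 to 0.60. With real effects present, noise has less to add. The six null variables should yield only about 0.3 false selections on average, and the true coefficients will be somewhat overstated. I'd put the optimism at roughly 0.02 to 0.04, whereas it would need to exceed 0.1 to account for most of the discrimination.

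Could selection instead hide the signal? With 65 events, each log hazard ratio has a standard error near 0.26, so each true factor has roughly a 70 to 80% chance of passing. Losing one is quite likely, but that costs only about 0.02 in true concordance.

I therefore expect a reported concordance of roughly 0.68 to 0.70, with a 95% interval of about 0.61 to 0.76, from a model holding three or four of the real factors. It will show real, moderate ranking ability with slight inflation, and performance in new, similar patients should be around 0.65. Bootstrapping the whole selection procedure would estimate that gap, while the remaining 75 participants would provide a noisier independent check.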